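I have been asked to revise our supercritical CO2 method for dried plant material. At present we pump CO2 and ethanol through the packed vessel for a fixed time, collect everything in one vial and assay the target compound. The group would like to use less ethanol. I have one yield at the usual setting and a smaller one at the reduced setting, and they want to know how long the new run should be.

My first impulse is to treat the smaller yield as a slower approach to the same total. But less ethanol may lower the plateau itself, and two endpoints cannot tell me whether it has.

I need timed fractions at both settings, out to at least twice our normal duration. I will plot cumulative yield per gram against F = flow × time / plant mass, without rescaling to each endpoint. Then I will fit Y = A × (1 − exp(−kF)), allowing each setting its own plateau A and rate constant k.

My forecast is the equal-time yield ratio multiplied by the gain from extra time on the low-ethanol curve. If that curve is already flat, doubling adds only about a tenth. If it is still climbing, it might nearly catch up, even though our usual curve has levelled off.

Published experience goes both ways, so I must check our material. I will also re-extract the low-ethanol residue at the usual setting. Fresh product after a flat curve would tell me to keep the ethanol and economize by stopping earlier.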